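A fluffy yeast colony turns smooth when either FLO11 or CIS3 is deleted. Losing FLO11 changes the expression of many genes, possibly through feedback signalling, while losing CIS3 changes few. Anyone using only the FLO11 mutant would greatly overrate the effect of smoothness. A knockout reports everything that its construction disturbed, whichever effect you had in mind.

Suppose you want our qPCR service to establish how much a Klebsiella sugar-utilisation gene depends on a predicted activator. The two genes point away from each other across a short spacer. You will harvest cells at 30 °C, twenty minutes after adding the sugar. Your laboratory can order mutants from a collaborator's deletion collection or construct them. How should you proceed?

You too need a deletion to represent just one change, and anything else it disrupts will swell that change's apparent importance. Activator loss is your equivalent of smoothness, and the possible extra is damage across the spacer. A missing promoter would lower transcripts and suggest dependence even if there were none. Unlike the yeast side effect, this one can be found by reading the sequence.

We can't say how often it occurs, but there is a clear precedent. The E. coli Keio ΔyqhC strain also lacks the start of the target gene yqhD, so its low enzyme activity is no evidence of regulation.

Ask your collaborator for the construction primers and identify the DNA between their homology arms. If there are no records, have us sequence both cassette junctions. Check for overlap with the target's coding sequence, ribosome binding site, promoter and activator sites. If any is affected, make a narrower deletion. Where the control region's limits are uncertain, make two, one beginning just after the activator's start codon and one farther inside, and submit both with the parent to see whether they agree.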